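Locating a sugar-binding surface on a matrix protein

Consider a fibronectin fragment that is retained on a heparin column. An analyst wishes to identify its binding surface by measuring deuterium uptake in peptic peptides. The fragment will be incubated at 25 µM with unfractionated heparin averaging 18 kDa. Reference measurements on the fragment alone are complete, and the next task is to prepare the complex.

An 18 kDa chain can hold several fragments at once. The resulting assemblies may appear protected throughout and yield few peptides, even in equimolar mixtures. The analyst therefore titrates from protein excess instead of seeking saturation.

Begin at five fragments per chain (0.09 mg/mL heparin), with 2:1 (0.225 mg/mL) and free protein for comparison. Include an exposure of 30 seconds or shorter, because localized protection may disappear later. Adopt the smallest addition giving a reproducible, confined footprint with good coverage. Support for this ratio is limited and mixed, so test each mixture with deuterium first.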